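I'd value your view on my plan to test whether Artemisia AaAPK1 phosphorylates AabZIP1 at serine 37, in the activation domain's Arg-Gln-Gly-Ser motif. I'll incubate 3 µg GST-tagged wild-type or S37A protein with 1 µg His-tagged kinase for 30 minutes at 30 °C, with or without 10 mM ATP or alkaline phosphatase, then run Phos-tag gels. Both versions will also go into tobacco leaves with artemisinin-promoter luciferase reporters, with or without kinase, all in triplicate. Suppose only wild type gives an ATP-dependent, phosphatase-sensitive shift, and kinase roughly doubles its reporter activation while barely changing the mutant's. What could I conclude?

Phos-tag relies on an accessible phosphate slowing a protein, and a purified GST fusion suits it well. Your 10 mM ATP could tie up magnesium or distort bands, and the kinase could give its own shifted band by autophosphorylation. Neither explains a phosphatase-sensitive shift found only with wild type, because the S37A reaction contains the same ATP and kinase.

The alanine comparison assumes that the mutation removes an acceptor without disrupting the protein. S37A could instead prevent phosphorylation elsewhere, but serine 37 sits in an Arg-X-X-Ser motif typical of SnRK2 substrates, making direct modification much likelier. Comparable mutant abundance and retained basal reporter activity would also argue against a simply defective protein.

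The leaf assay assumes that tobacco's own kinases have not already saturated the site. They may raise the baseline, but the doubling shows there is room for a response, and its loss in S37A argues against a general effect on luciferase.

You could conclude that AaAPK1 phosphorylates AabZIP1 in vitro, very probably at serine 37, and that this residue is needed for most of the kinase's enhancement of promoter activation in tobacco. Mass spectrometry would confirm the site directly, while effects on artemisinin production would need testing in Artemisia.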